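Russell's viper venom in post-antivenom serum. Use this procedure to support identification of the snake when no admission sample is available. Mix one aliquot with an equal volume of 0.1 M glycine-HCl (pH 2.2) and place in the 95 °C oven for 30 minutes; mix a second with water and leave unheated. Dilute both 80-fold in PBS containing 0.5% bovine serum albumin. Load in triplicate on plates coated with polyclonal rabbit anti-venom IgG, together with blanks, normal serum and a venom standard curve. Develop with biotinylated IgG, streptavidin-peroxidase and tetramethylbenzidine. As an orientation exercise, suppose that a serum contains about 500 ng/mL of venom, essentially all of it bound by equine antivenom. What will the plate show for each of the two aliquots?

The unheated aliquot should read near normal serum because antivenom masks the venom, while the treated aliquot should be positive because acid and heat release it and irreversibly inactivate the equine antibodies. That would fail if treatment also destroyed the venom's epitopes. However, many venom proteins are small and stabilised by disulfide bonds, and polyclonal IgG recognises many sites, including some that survive unfolding, so partial loss is much likelier than complete loss. The overall 160-fold dilution leaves up to about 3 ng/mL, and a sensitive biotin-streptavidin assay can detect a fraction of that. Expect a clearly positive treated aliquot, probably corresponding to less than 500 ng/mL, and little or no signal from the unheated one.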